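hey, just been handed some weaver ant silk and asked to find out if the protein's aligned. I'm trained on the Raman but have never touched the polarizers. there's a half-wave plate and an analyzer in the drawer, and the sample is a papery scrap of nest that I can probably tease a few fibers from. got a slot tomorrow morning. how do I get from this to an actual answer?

You'll compare spectra with the light polarized along and across a single fiber. Today, tease out five or so without stretching them, since pulling can create alignment, and tape them across a gap in foil.

The easiest route is to leave the half-wave plate in the drawer, as the laser is normally already polarized. Put the analyzer in the collection path, parallel to the laser polarization. Ask the instrument's owner where it slots in, then find parallel by maximizing ethanol's band near 880 cm⁻¹.

Tomorrow, use a 50x objective and 785 nm if available, starting at a few milliwatts for 60 seconds over 800 to 1800 cm⁻¹. Measure with the fiber along the polarization, rotate the sample 90 degrees and measure the same spot, then return to the start to check for damage. Aim for three spots per fiber. A degummed silkworm fiber makes a good positive control.

Subtract the baseline and divide the parallel amide I area (about 1600 to 1700 cm⁻¹) by the perpendicular one. Ratios consistently different from one, beyond your repeat scatter, mean alignment. Beta strands and 3₁ helices running along the fiber give values below one, and alpha helices give values above, so an aligned mixture can cancel. If you get about one, also compare the bands near 1241, 1266 and, if visible, 1416 cm⁻¹, which are unlikely to all cancel too. If those also give about one while the silkworm fiber shows a clear difference, your silk has no detectable alignment.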